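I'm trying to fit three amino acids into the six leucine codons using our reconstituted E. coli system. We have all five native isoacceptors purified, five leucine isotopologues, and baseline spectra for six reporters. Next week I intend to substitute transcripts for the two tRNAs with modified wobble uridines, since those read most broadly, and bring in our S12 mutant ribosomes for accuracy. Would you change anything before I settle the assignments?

Yes, transcribe all five so that the competitors are evenly matched. The three natives you would retain can invade the weaker transcripts' codons, leaving much of the sharing you wanted to remove. Keep the hyperaccurate ribosomes, but expect only partial protection: they refuse an anticodon G opposite a third-position A, yet accept C there. Rerun your reporters with equally abundant, differently labeled charged transcripts, and calculate each one's fraction of the overlap-corrected signal. Assign only clearly won codons, checking the A-ending ones hardest. Evidence on hybrids is thin, so measure any you still want.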